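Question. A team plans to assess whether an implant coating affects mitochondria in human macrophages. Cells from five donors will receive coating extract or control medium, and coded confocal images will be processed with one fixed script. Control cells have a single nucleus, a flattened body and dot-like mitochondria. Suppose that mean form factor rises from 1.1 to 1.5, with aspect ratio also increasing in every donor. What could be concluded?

Model answer. Observer bias is an unlikely explanation, because the images are coded and processed identically.

The weakness is that both indices describe the same edge without establishing what lies within it. Wherever several structures fit one geometric description, the expected one gets overcounted. Automated pollen tests thus mistake stained blobs, probably leaked cytoplasm, for viable grains, and do so reproducibly.

Here the expected structure is a fused tubule, and its mimic is a budding dot. A rod three times longer than wide has a form factor of about 1.5, as does a circle touching a bud a quarter of its diameter. Both raise aspect ratio too. The team could therefore credit the coating with promoting fusion while overlooking breakage.

The only secure conclusion would be that mitochondria became less circular. When controls are dots, an increase can accompany fragmentation, probably because of budding during fission, but it proves neither process. The team should obtain electron micrographs at the same time point and measure the maximum diameter of 100–150 profiles per condition across donors. Smaller profiles would support fragmentation, whereas longer ones with continuous tubules would support elongation. Any claim about rates would require live imaging.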